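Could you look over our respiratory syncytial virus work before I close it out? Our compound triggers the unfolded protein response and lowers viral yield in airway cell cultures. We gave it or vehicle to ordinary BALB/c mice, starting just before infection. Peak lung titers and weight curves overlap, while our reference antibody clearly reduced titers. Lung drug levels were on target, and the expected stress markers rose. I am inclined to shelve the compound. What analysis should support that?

A quick report of "no significant difference" would leave out whether your experiment excludes a useful effect. Establish that, and your plan to shelve the compound is sound.

With a drug that acts on the host, I first ask whether the animal lacks something the drug might need. Stress-inducing compounds may depend on interferon signaling, so a failure in interferon receptor knockouts can be misleading. In that case, I would hold the decision until the drug had been compared in primary cells from the knockout and from wild-type mice. You used ordinary BALB/c mice, which have those receptors, so that comparison has no role here.

Here is what I would do.

1. Write down the smallest drop in lung titer that would justify development, preferably the one specified before the experiment.
2. Check the exposure records at trough, using unbound concentrations. Together with the rise in stress markers, adequate levels would show that the compound reached the lung and acted there.
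3. Express titers as log10 per gram of lung, with one value per mouse. Subtract the treated mean from the vehicle mean and obtain a 95% Welch confidence interval.
4. Repeat that calculation for the antibody group to document that the assay detects protection.
5. Analyze weights as repeated measurements, and review clinical observations for signs of toxicity.
6. Compare the upper confidence limit from step 3 with your threshold. This is the deciding step. If even that optimistic limit falls short, shelve the compound. If the interval spans both no effect and a useful one, report the imprecision and weigh the cost of a properly powered repeat.

Assuming the limit falls short, your report can state that the regimen gave no useful antiviral effect in immunocompetent mice despite adequate exposure and evidence of pathway activation. You need no additional mouse strain to support that conclusion.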